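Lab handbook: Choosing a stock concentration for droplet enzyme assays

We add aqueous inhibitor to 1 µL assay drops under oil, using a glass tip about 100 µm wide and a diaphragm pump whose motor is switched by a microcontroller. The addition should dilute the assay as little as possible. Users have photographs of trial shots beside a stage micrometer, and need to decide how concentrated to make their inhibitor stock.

No liquid leaves the tip until the pressure exceeds 2γ/R, where γ is interfacial tension and R is meniscus radius. Because the pump starts from rest, part of every pulse goes into reaching that pressure. Your stock concentration depends on the smallest reliable shot, so establish that first.

1. **Set maximum pressure and a 10 ms pulse.** This choice matters most. A hard drive appears to clear the threshold promptly, while a gentle one fires erratically until the pulse is long enough to give about twice the volume.
2. **Begin without a flow restrictor.** Steady-flow calculations may suggest you need one, but they can greatly overestimate what a brief pulse delivers.
3. **Photograph at least five shots in oil beside the micrometer.** Convert each diameter with V = πd³/6, and record misses, since a mean alone hides unreliability.
4. **Shorten the pulse by 1–2 ms at a time at the same pressure.** When shots fail or scatter climbs sharply, return to the last stable duration. This is your minimum.
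5. **Try longer pulses too.** They can also become unstable, sometimes within a few tens of milliseconds. Fit V = a + bt against duration t over the stable range only, keeping the intercept because delivery does not track motor time exactly.
6. **Lower the pressure only for jetting or larger doses.** Timing becomes more forgiving, but the minimum rises.
7. **Confirm with fresh drops.** Allow for roughly 15% scatter in volume, which carries into the inhibitor dose.
8. **Calculate the stock.** Use stock concentration = final concentration × (assay volume + V)/V. If V were 25 nL, reaching 10 µM in a 1,000 nL assay drop would require a 410 µM stock.

These starting values rest on limited evidence. Repeat the calibration for each needle, pressure and liquid, particularly viscous stocks, which raise the minimum.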